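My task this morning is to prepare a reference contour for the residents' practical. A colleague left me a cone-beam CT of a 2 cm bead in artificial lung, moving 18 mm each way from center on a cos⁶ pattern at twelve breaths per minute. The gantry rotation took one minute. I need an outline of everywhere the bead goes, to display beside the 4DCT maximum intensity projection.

Can I outline this as it appears? With a 6-second rotation I could not, since a bead that dwells at exhale and swings this far would leave only about 1.2 times its own volume to contour. This rotation lasted a minute, however, so twelve separate inhalations were sampled around the arc. The whole path should be there.

I will use my normal −600 HU threshold, clear any streaks in the lung window, and overlay the 4DCT projection. Geometry puts the envelope near 15.5 cc, and I expect both outlines to approach that.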